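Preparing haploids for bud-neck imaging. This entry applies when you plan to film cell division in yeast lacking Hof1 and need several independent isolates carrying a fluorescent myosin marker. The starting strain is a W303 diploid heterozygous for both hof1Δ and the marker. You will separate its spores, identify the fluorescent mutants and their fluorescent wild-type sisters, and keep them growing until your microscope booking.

Recover and maintain these isolates on synthetic medium at 25 °C.

1. Dissect directly onto supplemented synthetic agar containing 2% glucose. Most mutant spores grow there, whereas YPD can kill them all, even at 25 °C, leaving nothing to film.
2. Hold the temperature at 25 °C, because the spores fail at 30 °C on this medium too.
3. Genotype the colonies, including the small ones, since mutants lag behind their sisters.
4. Restreak your chosen isolates on the same medium and keep them there until imaging, as they grow extremely slowly on YPD.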